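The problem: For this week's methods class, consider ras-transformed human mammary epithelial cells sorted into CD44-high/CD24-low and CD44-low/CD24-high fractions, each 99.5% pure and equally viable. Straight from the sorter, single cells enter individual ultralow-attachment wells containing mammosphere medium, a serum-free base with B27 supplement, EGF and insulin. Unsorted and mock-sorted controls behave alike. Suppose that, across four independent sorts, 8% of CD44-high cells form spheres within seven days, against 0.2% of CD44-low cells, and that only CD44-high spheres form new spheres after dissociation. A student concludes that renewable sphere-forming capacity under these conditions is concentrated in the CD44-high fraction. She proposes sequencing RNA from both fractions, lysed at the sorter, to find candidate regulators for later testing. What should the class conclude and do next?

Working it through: Have the class try to produce this fortyfold difference without the student being right. Aggregation often inflates sphere counts, but cells deposited individually have nothing to aggregate with. Sorting damage is a poor explanation because viability is equal and mock-sorted cells behave like unsorted ones. Four independent sorts make a single lucky preparation unlikely.

Impurity cannot create the enrichment either. If all 0.5% of contaminants in the CD44-low fraction were CD44-high cells, they would yield spheres in about 0.04% of wells. That is below the observed 0.2%, so some CD44-low cells probably form spheres themselves, and contamination would only narrow the real gap. Their spheres' failure to renew further supports her distinction.

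A subtler possibility is that the medium favours one fraction. CD44-low cells might need attachment or a missing growth factor, while CD44-high cells might simply tolerate suspension better. That would undermine a claim about stemness in general or tumour initiation. She claims only renewable sphere formation under these conditions, however, and surviving in this medium is part of that capacity. Likewise, cells might switch states during the week, but their markers at sorting still predict the outcome.

Does the sequencing follow? Only 8% of CD44-high cells form spheres, so bulk RNA could miss a transcript confined to that minority, and many differences will concern cell identity without controlling renewal. Yet the 8% need not be a distinct subpopulation, since similar cells could each have a modest chance of succeeding. Either way, she is seeking candidates for later testing, which requires neither a complete list nor proof of causation. Lysing at the sorter captures the same starting populations that entered the assay. Sequencing grown spheres would instead mix in the effects of culture and selective survival.

The class can be confident in her conclusion as worded. She should go ahead and sequence both fractions, paired within independent sorts, and take the resulting candidates into the functional tests she has proposed.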